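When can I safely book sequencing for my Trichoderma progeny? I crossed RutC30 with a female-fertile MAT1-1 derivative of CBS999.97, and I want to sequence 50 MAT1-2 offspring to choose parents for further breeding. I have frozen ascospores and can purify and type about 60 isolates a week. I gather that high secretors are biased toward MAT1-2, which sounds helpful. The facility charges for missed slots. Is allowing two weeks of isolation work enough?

First establish the MAT1-2 fraction among all viable progeny of your cross, because that sets your date. For this pairing, expect only about a quarter. Two weeks would then provide around 30 of your 50 strains.

RutC30 is heavily mutagenized and chromosomally rearranged, and its surviving offspring need not segregate 1:1, even when picked at random. The bias you mention is an enrichment over that low baseline. MAT1-2 can remain a minority even among high secretors.

For about 95% assurance of k strains, take the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5. With k = 50 and p = 0.25, you need 243 typed isolates. A cautious p of 0.20 requires 305, so allow five to six weeks at your pace. Divide by your establishment rate to get the number of germlings to pick.

The evidence covers just one parental pair, and spore death from rearrangements is an unproven explanation. Use your first week's unselected isolates as a pilot, update p, and then confirm the booking.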